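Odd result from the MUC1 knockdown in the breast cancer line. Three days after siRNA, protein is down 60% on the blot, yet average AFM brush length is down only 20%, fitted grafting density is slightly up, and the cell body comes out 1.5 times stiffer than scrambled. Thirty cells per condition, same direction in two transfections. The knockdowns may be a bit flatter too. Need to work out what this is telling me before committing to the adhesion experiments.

My best reading is a modestly thinner coat or uneven knockdown, with the density and stiffness changes unproven.

- Length fits the blot. Ideal brush height scales with the cube root of density, so 60% fewer chains predicts about 26% shortening.
- Some cells may be bare, which can fit as a short brush on a stiff cell. Plot log length against log modulus. If two clusters appear, report the covered fraction, take length only from the long, soft cluster and refit the other with Hertz near contact.
- The density rise is probably fit coupling, since at equal force amplitude, 20% less length returns 16% more density. Compare the work needed to compress the brush instead.
- Flatter cells feel stiffer because of the dish. Measure heights and refit with a bottom-effect correction. If stiffening survives, check actin.

Before the adhesion experiments, run a third transfection, add a second siRNA and measure surface MUC1 by flow cytometry. If both siRNAs agree, proceed, recording spread area because flattening can itself alter adhesion.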